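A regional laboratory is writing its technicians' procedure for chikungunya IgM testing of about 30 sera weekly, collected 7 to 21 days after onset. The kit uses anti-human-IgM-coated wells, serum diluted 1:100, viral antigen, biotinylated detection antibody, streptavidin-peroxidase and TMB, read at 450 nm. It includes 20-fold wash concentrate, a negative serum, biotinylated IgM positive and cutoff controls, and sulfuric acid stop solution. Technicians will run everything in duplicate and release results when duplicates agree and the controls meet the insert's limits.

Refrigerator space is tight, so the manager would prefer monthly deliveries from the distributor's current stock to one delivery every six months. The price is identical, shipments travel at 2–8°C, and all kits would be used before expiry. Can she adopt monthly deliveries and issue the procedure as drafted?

More frequent deliveries shorten local storage but increase the number of journeys and, potentially, the number of kit lots. Since every kit will be used before expiry, freshness gains little, and refrigerated shipping makes transit damage unlikely. The space saving is therefore worth having, provided the procedure would reveal a weak lot or shipment.

The sampling window is reasonable, because IgM is usually detectable by day 7 and persists well beyond day 21. The 1:100 dilution is the kit's own, and the capture format limits competition from IgG. Duplicates will expose pipetting errors, although two wells sharing a faulty reagent will still agree. Detecting reagent failure thus falls entirely to the controls.

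A patient's signal requires captured IgM to bind viral antigen, which must then bind the biotinylated detection antibody. The positive and cutoff controls, however, are IgM that already carries biotin. As described, they can bind the coated well and recruit streptavidin-peroxidase without either antigen or detection antibody. If one of those reagents lost activity, both controls could read normally, the negative serum would stay negative, and infected patients could be reported as negative in an apparently valid run. Nothing shows that any lot is defective, but the draft could not reliably detect this fault. Six-monthly delivery would leave the same gap, with half a year's testing potentially resting on one lot.

A real chikungunya IgM serum would test the whole sequence. A very strong one could remain positive despite a substantial loss of sensitivity, while one at the cutoff would fail through ordinary variation, so a modest positive, perhaps two to three times the cutoff, is appropriate.

The manager can adopt monthly deliveries, but the procedure should be amended before issue. Every run should include a frozen aliquot of an independent, confirmed, modestly positive serum, which must fall within an established range before results are released. Each new lot or shipment should also pass with that serum before the previous stock runs out. Confidence in this recommendation is high, because the gap follows from the stated design of the controls.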